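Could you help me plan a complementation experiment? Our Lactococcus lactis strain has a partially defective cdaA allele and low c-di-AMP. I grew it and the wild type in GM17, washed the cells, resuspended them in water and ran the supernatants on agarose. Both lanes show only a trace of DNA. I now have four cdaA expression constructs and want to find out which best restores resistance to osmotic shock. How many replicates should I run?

Your cells went into water straight from GM17, which can keep this mutant stable. More replicates won't help while the constructs have no visible defect to repair. Keep GM17 for starters, then dilute 1:100 into glucose-yeast extract broth without NaCl and harvest near OD600 0.5. First confirm that the empty-vector mutant releases more DNA and rRNA than the empty-vector wild type. Then look for constructs that weaken those bands in the same broth. Add NaCl only to a separate rescue control, because its protection persists through washing.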